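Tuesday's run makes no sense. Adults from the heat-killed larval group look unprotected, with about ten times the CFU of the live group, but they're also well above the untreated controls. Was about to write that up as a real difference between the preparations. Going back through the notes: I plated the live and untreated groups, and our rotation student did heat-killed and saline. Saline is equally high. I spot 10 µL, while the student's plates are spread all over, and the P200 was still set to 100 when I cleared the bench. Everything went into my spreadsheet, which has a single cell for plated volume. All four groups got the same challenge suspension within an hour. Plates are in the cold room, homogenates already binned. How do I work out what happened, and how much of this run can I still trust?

Almost certainly the student plated 100 µL and your spreadsheet assumed 10, inflating heat-killed and saline tenfold. Ask them what volume and dilutions they used, then recount the stored plates and recalculate with a volume for each row. Check whether saline falls into line with untreated.

Heat-killed would then land near live, but so would saline, so I wouldn't write up a difference or conclude that both protect. Live versus untreated still stands, as does heat-killed versus saline, because each pair shares a plater and method. Check that second ratio directly. If it's near one, heat-killed added nothing beyond the injection, which is plausible because dead bacteria may be degraded before adulthood.

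If the volume is confirmed, keep the run and document the correction. Otherwise, use only those paired comparisons. Either way, repeat all four groups with one plating method and each person handling some of every group.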